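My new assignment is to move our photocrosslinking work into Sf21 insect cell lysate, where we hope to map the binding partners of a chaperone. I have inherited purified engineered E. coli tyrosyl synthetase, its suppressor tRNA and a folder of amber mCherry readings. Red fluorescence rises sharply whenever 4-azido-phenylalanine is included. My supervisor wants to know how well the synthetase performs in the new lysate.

These readings tell me that the analogue is needed, but I cannot tell what attaches it to the tRNA. The lysate brings its own synthetases. Tobacco BY-2 extract can use this same azide and tRNA with no engineered enzyme, probably through host charging. Nobody should assume insect extract does likewise on such narrow evidence, but one extra condition will tell me.

That condition is the full mixture with storage buffer replacing the synthetase, which I will call H. Beside it go the full mixture (C), a mixture without analogue, ordinary mCherry without the amber codon (R) and a template-free blank, all replicated. Once the blank is subtracted, I will report C/R as total suppression and (C − H)/R as the improvement from adding enzyme.

Unless C repeatedly beats H, I have no evidence that our protein works here. If both sit near R, there is little room for improvement, so I will cut back the azide or tRNA and titrate the enzyme, including zero. Clicking a dye onto the product would not settle this, because the azide reacts whichever enzyme loaded it.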